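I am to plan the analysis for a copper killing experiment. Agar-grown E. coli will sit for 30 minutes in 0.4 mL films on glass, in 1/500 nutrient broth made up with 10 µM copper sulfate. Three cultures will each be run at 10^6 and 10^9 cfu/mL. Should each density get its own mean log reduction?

Very different numbers of cells will face the same treatment. When cells bind an agent, crowding leaves less for each, unless something replaces it.

Solid copper can be such an exception. There the log reduction can hold steady from 10^5 to 10^9 cfu/mL, probably because the metal keeps releasing ions and also kills by contact. Labs differ on this, so with metal coupons I would test densities side by side.

But my surface is glass, and all the copper goes in at the start. The dense film has a thousandth as much per cell, with no more coming. Ordinary dose reasoning applies, and pooling would average two different exposures.

I'll calculate log10(control count / treated count) for each culture against its copper-free control at the same density, and report two means, each with three replicates.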